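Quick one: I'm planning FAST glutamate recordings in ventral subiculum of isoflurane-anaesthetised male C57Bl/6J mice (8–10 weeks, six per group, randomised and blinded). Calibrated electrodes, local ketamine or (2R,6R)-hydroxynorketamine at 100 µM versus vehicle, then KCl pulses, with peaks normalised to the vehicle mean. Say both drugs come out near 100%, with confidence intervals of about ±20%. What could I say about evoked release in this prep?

The isoflurane stands out, since it dampens glutamate release and, like ketamine, inhibits NMDA receptors. To hide a drug effect, it would have to suppress or saturate the pathway involved. But KCl depolarises terminals directly, largely bypassing reduced firing, and your vehicle peaks measure the release available under the same anaesthetic. Any remaining interaction matters for extrapolating to awake mice, whereas your claim concerns this prep.

You could say that neither drug, applied locally at 100 µM, detectably altered KCl-evoked glutamate release in the ventral subiculum of isoflurane-anaesthetised male mice over the period recorded. Your intervals argue against changes much beyond 20%, while leaving smaller ones possible.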